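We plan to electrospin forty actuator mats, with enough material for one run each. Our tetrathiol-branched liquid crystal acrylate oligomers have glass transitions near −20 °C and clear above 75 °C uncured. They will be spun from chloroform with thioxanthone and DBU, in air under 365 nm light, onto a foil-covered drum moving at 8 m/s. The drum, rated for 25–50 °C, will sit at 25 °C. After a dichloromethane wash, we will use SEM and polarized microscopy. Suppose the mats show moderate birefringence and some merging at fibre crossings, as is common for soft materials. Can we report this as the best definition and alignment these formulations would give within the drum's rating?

We start with the jet, where stretching aligns the mesogens as chloroform evaporates. Flight is brief and oxygen inhibits radical acrylate curing, so even with thiols and DBU helping, we cannot assume the fibres land crosslinked. At 25 °C they are about 45 degrees above their glass transition, so they can flow and relax until a network forms. The drum's 8 m/s helps orient the fibres, but cannot lock in the order within them.

It is tempting to call the coldest setting the best, since it gives the highest viscosity and equilibrium nematic order. But we also have to ask where the remaining chloroform goes. Any that stays in the fibre softens it and lowers its clearing point, so it could cure while poorly ordered. A warmer drum drives that solvent out and generally speeds curing, and even at 50 °C the dry oligomers are at least 25 degrees below clearing. Warming therefore accelerates both the flow that spoils the fibres and the processes that stop it, and our transition temperatures cannot tell us which wins.

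Next we wash. Dichloromethane extracts whatever has not joined the network and swells the rest, so undercured fibres can collapse, fuse and lose orientation as they dry. Merged crossings and moderate birefringence could thus reflect incomplete cure at 25 °C. Their being common in soft materials does not distinguish that from an intrinsic limit, and neither would forty washed mats made at one temperature.

With no material for repeats, we should find out first. We would divide the runs of a few representative formulations into short collections at 25, about 38 and 50 °C under equal illumination, image them before and after washing, and set the drum for the rest accordingly. As planned, we could report only what 25 °C gives, since calling it the best carries a real risk of blaming the formulations for a processing choice.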